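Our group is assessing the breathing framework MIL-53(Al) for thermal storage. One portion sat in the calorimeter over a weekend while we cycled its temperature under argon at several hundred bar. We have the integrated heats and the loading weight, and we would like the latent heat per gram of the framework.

Argon fits inside these pores. In ZIF-4, penetrating nitrogen can lastingly move the transition tens of kelvin within hours, below accepted collapse limits, and deactivate much of the mass, partly as a dense polymorph. Whether your pairing behaves similarly needs checking.

Only switching mass releases heat, so Q = mfL and L = Q/(mf). Dividing by weight alone assumes f = 1. Compare wide ambient scans of recovered and unused powder, then collect diffraction across the recovered transition to find f = 1 − w(dense) − w(untransformed). Report L alongside Q/m, which determines storage capacity.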